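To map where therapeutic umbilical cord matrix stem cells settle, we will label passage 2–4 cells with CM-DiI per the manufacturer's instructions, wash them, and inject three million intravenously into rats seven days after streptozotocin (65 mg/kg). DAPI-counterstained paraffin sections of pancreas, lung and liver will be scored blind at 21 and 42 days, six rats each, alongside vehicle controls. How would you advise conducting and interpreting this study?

CM-DiI lodges in membranes and binds cellular thiols, which lets it survive fixation and paraffin processing. Could labelling alter where the cells go? It would have to substantially change their viability, size or adhesion, and a brief exposure at recommended concentrations, followed by washing, generally does not. Early distribution is also largely mechanical, because these large cells lodge in lung capillaries whether labelled or not. A routine viability count before injection is sufficient.

Inject a well-dispersed suspension slowly, sample sections systematically, and set fluorescence thresholds for each organ using the vehicle controls. Express counts as DiI-positive nucleated cells per tissue area, with the rat as the unit of analysis. Expect sparse signal at these late times. Since membrane dye can persist in macrophages after donor cells die, score a cell as surviving graft only if it also stains for a human-specific nuclear marker.

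Proceed with the labelling as planned, and treat the distribution of confirmed donor cells at 21 and 42 days as representative of the unlabelled therapeutic cells.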